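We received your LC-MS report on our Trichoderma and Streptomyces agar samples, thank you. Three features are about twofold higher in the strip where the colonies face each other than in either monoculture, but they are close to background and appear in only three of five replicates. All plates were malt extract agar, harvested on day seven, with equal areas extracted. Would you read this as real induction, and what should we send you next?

We would treat these as candidates, but would not yet call it induction. A twofold change near background in three of five replicates is within what extraction and ionisation differences can produce. Equal areas also need not contain equal biomass, and the facing strip receives compounds from both colonies, so simple addition could give up to twice either monoculture.

It is encouraging if all three features rise on the same three plates, although we should first check that they are not adducts or fragments of one compound. A real response could also have been weakened by the rich medium, missed by a single harvest, or diluted in a wide strip.

For the next round, we suggest the following:

1. Grow pairings on malt extract agar at both full and one tenth strength. The leaner medium lowers the background and often favours interaction responses. Give the Streptomyces about three days' head start so that it is not overrun.
2. Harvest just before the colonies meet, about two days later, and about five days later. Prepare five independent plates per condition. If that is too many, send the middle harvest first and freeze the rest.
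3. Cut a strip 3 to 5 mm wide from the interface, and keep samples from the far side of each colony separately. Weigh each sample and photograph the plate.
4. Include colony edges from both monocultures of matching age, plus uninoculated agar, for each medium. Pairings of each organism with itself help reveal nutrient depletion effects.
5. Freeze samples immediately, ideally at minus 80°C, and ship them on dry ice.

We would add an internal standard, randomise the injections, compare against combined monoculture extracts, and collect MS/MS on the three features. We would be convinced by peaks at least ten times the noise that clearly exceed the summed monocultures in nearly every replicate. If they remain marginal on both media, we would drop them and try another medium or pairing. If the fungus is still dense at one tenth strength, one option is agar with no added carbon or nitrogen, feeding each organism from its own plug of medium, since sparse mycelium may receive more signal per cell. This may not suit Trichoderma, so pilot it with monocultures to check that it spreads and that starvation alone does not raise the peaks.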